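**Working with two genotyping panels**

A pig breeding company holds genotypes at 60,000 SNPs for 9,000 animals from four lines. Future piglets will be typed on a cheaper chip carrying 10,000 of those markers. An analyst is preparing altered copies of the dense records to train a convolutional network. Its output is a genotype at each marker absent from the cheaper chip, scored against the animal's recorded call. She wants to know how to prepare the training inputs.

The right corruption depends on what the network is rewarded for. Masking alone is a weak choice when a contrastive encoder learns population structure by matching two views of one individual. A possible reason is that the exact visible calls serve as a fingerprint, and unflagged allele changes should then be the main augmentation.

Here, however, the network is scored on individual missing genotypes. It has no views to match, and the exact neighboring calls carry the haplotype information it needs. Heavy allele flipping would damage that information. Ordinary masking reproduces the real task and is the right choice.

1. Set aside validation animals, preferably from the youngest generation.
2. In each training input, hide the markers absent from the cheaper chip, plus a few others to mimic failed calls.
3. One-hot encode the three genotypes and a missing state.
4. Minimize cross-entropy at hidden positions whose true calls are known.

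Finally, mask the validation animals in the same way. Report the correlation between imputed and recorded dosages by line and allele frequency, since raw concordance flatters rare variants.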